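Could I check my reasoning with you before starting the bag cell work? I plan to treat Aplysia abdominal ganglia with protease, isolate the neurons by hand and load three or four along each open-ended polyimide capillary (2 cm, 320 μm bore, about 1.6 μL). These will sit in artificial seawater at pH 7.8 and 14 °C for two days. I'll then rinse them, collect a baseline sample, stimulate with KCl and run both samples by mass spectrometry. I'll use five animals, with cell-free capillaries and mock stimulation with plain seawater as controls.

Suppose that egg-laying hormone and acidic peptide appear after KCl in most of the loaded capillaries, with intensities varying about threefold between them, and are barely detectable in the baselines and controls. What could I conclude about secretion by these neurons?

A bag cell neuron in this experiment first undergoes protease treatment and loses its processes during isolation. It may fire and discharge some peptide, so it could enter the capillary depleted or refractory. However, these cells hold large peptide stores, membranes reseal quickly, and two days exceeds the roughly day-long refractory period that follows an afterdischarge. Peptide spilled early diffuses away or leaves with the rinse. Serious depletion would also suppress the response rather than create one.

The neuron then waits in a narrow tube, where oxygen might run short. The lumen initially holds roughly 400 pmol of oxygen, and no cell is more than 1 cm from an open end, a diffusion time of several hours. Three or four small, mostly silent molluscan neurons at 14 °C have modest demands, so resupply over two days should be adequate. Immersion prevents evaporation, and the temperature and pH suit the animal. Badly deteriorating cells would be expected to leak into the baseline too.

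Finally, the neuron feels the rinse and solution changes, which could disturb or rupture it. Mock stimulation reproduces that handling and timing yet yields almost nothing. The distinguishing event is the rise in potassium, which depolarizes the membrane, opens calcium channels and triggers vesicle fusion. Egg-laying hormone and acidic peptide come from the same precursor, so their joint appearance fits this response.

The supported conclusion is that these cultured neurons remain responsive and release both peptides upon potassium depolarization, most likely through regulated secretion. Threefold variation is unsurprising given differences in cell number, size, recovery and ionization, and should not be read as a threefold difference in secretion rate. The result describes groups of isolated cells, without establishing that every neuron responds or how much an intact cluster releases. A calcium-free stimulation would test the mechanism directly.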